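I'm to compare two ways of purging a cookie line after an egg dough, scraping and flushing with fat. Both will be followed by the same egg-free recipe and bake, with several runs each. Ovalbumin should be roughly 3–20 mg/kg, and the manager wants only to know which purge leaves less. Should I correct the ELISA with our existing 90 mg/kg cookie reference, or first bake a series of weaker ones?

Heat damage to the protein is the obvious worry, but both sets get the same bake, so it favours neither.

What makes me pause is borrowing a factor from material much richer than my samples. A borrowed factor imposes its source's behaviour on everything else. Egg recovery from cookies can slide from about 80% at high levels to 35–40% at a few mg/kg, so my lowest figures could well be half the truth.

To mislead anyone, though, that error has to change the decision, and I'm only asked for an order. Within one recipe, more egg still gives a higher reading, and dividing everything by one number cannot swap two results.

I'll use the existing reference, extract both sets together, compare them against the scatter between runs, and report which purge is cleaner.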